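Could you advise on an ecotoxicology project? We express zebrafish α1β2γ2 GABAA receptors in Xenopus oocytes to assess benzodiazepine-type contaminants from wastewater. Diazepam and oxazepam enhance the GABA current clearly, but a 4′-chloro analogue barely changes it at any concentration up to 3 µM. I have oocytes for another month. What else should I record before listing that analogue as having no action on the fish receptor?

Spend those oocytes on the analogue, with flumazenil in the bath. It could be enhancing current through the benzodiazepine site while suppressing it elsewhere, a particular concern with 4′ halogens. Your present recordings would show only the balance.

First establish that 3 µM flumazenil eliminates diazepam's effect on the fish receptor. Then test roughly 1–3000 nM analogue with and without it, pre-applying the drugs before EC10 GABA pulses. Replace oocytes that wash out poorly.

Divide responses without flumazenil by the response to GABA alone, and responses with flumazenil by the response to GABA plus flumazenil. Adjust both for rundown using time-matched controls, and complete at least four independent experiments.

If only the second ratio declines with concentration, reaching a plateau whose confidence interval excludes 1, list the analogue as having no net effect alone but inhibiting under flumazenil. If neither moves, list no detectable modulation and examine silent binding through diazepam competition.

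Support for such masking is slim and may not extend to fish. You can check by omitting γ2, which should expose inhibition without any antagonist.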